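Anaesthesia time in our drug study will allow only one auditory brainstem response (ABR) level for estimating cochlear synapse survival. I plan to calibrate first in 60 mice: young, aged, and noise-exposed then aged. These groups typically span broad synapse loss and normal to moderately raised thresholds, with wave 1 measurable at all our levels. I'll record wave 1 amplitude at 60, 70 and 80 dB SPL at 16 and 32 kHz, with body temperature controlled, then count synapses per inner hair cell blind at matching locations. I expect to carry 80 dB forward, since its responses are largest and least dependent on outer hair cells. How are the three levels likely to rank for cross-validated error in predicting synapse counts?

If 80 dB gives the cleanest measure of synapse survival, its amplitudes should track counts closely. However, cross-validation rewards anything correlated with those counts, so a less specific measure could score equally well or better.

Recording noise favours 80 dB, but wave 1 is expected to be measurable throughout, and variation from head size and electrode placement scales with the signal. Larger responses therefore remove only part of the error. Louder tones also recruit a wider stretch of cochlea, weakening the match to local counts, especially where noise damage varies with position. Recruiting vulnerable high-threshold fibres offers limited compensation, because they contribute relatively little to the synchronised onset response.

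Outer hair cell dependence matters more. Ageing and noise tend both to remove synapses and to raise thresholds. At 60 dB, a damaged ear loses amplitude through having fewer synapses and through being nearer threshold. These effects reinforce each other, separating healthy from damaged ears more sharply. The relative insensitivity of 80 dB to outer hair cells thus discards information that is predictive in this cohort.

That information could mislead in the drug study. A treatment sparing only outer hair cells would raise the 60 dB response and mimic synapse rescue. Pooled error cannot expose this, whereas prediction among mice with similar thresholds can.

The tentative expectation is therefore that 60 and 70 dB will have similar pooled errors, with 80 dB slightly worse, although 60 mice may not resolve the gaps. The order could reverse if thresholds and synapse loss prove weakly correlated. Run the three-level calibration, record each mouse's thresholds, and carry forward the level that best predicts counts beyond what threshold alone explains, retaining 80 dB if that comparison is tied.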